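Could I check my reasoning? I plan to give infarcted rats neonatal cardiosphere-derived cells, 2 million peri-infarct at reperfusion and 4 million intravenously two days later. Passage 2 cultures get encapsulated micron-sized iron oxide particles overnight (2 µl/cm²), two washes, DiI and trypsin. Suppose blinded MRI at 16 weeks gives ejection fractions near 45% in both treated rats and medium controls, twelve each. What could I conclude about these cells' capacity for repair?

These particles hold their iron oxide inside an inert polymer. Cells take them into endosomes, where little free iron escapes, and share them between daughters as they divide. Could that loading have disabled your cells? To erase a real benefit, it would have to kill or impair most of the dose, whereas overnight labelling of this kind generally leaves viability and growth much as they were. I wouldn't blame the label.

That leaves the precision of the comparison. If the standard deviation of ejection fraction is roughly 7 or 8 points, twelve rats per group gives a 95% confidence interval on the difference of about 6 or 7 points either way. Controls at 45% are also well below a healthy rat's roughly 70%, so there was room to improve.

You could conclude that these cells, at this dose and schedule, produced no large, lasting improvement in ejection fraction at 16 weeks. A gain of a few points remains possible, but the result would count against substantial functional repair in this model.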